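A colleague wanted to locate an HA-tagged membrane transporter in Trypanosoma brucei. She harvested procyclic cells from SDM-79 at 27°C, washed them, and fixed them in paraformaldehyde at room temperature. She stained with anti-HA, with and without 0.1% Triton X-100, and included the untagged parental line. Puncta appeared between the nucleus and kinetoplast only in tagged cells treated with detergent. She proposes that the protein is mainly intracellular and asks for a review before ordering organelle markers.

A hasty review would blame her fixation temperature for hiding a surface pool and send her off to repeat a sound experiment. That concern belongs to bloodstream forms, which are covered in variant surface glycoprotein (VSG). Warm formaldehyde appears to cross-link their coat over shorter proteins, making a barrier to antibodies that survives Triton. Such cells need to be chilled, washed and then fixed at 0°C before a blank surface can be interpreted.

Her cells are procyclic and have no VSG coat, so that reasoning does not apply. Room-temperature fixation is a normal choice for this stage, and the detergent comparison can be read in the usual way. Signal that requires Triton suggests an internal epitope, and puncta within the cell body support an intracellular compartment. The blank parental line indicates that the antibody is detecting the tag.

She should keep her protocol and order the markers. Endosomal, lysosomal and Golgi markers are sensible first choices for that region, with single-stain slides to check for bleed-through between channels.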